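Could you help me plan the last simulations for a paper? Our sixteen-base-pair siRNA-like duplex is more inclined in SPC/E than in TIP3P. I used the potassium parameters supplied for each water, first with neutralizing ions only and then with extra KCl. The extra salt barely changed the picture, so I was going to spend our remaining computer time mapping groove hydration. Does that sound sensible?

What stands out is that each water came with its own potassium. Inclination can plateau with added salt yet still depend on ion parameters, and SPC/E's K⁺ occupies major-groove and phosphate sites more at the same concentration. I suspect that is your main cause, though the evidence covers little ground.

Spend the time on two crossed controls, giving each water the other's ions while preserving box size and ion numbers. For all four combinations, compare inner-pair inclination and K⁺ counts within about 3.5 Å of RNA. If both track the parameter set, emphasize ions.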